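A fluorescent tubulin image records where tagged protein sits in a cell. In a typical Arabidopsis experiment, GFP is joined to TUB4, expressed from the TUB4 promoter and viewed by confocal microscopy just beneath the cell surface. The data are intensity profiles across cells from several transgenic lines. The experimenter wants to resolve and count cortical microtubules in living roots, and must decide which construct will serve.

Let T be the total tagged tubulin and f the fraction incorporated. Filament signal scales with fT and cytosolic background with (1 − f)T, so contrast scales roughly with f/(1 − f).

For wild-type GFP-TUB4, f is adequate in shoots but very low in roots. Choosing another insertion or a stronger promoter mainly changes T, which cancels in this simple model. Expression from 35S also reduces growth and survival.

The remedy must therefore raise f, which points to the protein itself. Substituting alanine for Thr166 does this, especially in roots, possibly by preventing phosphorylation, though that remains unproven in plants. The resulting design is about 1.5 kb of native promoter driving GFP followed by full-length TUB4 T166A.

Because f depends on tissue, evaluate about ten lines in the target root cells. Calculate labelled density as N/L, where N filaments cross a line of length L, and verify the peaks with an independent label. Good contrast does not establish normal behaviour, so compare root growth and twisting with untransformed plants, and dynamics with another marker.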